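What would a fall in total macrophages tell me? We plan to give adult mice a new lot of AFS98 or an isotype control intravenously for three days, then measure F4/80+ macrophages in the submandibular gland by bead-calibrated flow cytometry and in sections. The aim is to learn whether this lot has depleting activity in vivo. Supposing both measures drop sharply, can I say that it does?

Best answer: Your readout pools different kinds of cell, and a pooled count follows its largest component, so a minority can behave differently unseen. In this gland, short CSF1R blockade removes much of the abundant CD11c+CD206− population. The rarer CD206+ cells may persist or fall heavily. Labs disagree, so anyone making a claim about them must check their own regimen.

That hidden difference causes trouble when the conclusion depends on which cells went. Try yours both ways. If CD206+ cells persist, the antibody has depleted the major subset and is active. If they disappear too, it has depleted both and is active. Neither outcome changes your answer.

So yes, a sharp fall against isotype would show depleting activity. Use the total counts you planned, and record that the lot reduces submandibular macrophage numbers.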